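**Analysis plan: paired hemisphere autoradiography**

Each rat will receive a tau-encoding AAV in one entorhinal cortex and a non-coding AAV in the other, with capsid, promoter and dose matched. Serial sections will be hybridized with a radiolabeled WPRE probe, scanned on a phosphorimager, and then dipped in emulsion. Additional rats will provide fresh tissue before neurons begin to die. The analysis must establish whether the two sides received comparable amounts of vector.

Phosphorimager counts arise from accumulated RNA, so they reflect transcript handling as well as delivery. We therefore predict lower counts and focal grain clusters on the non-coding side, versus filled cells on the tau side, even if tau kills neurons. Pairing hemispheres does not remove this bias.

Delivery will be judged by early tissue vector DNA and by coverage, defined as the target area enclosing labeled cells divided by total target area. Count ratios will not determine exclusions or normalization. Because supporting evidence is slim, we will verify the predicted patterns under emulsion.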